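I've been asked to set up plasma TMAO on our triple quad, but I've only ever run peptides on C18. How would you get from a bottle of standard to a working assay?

I'd use HILIC with TMAO-d9 as internal standard, since TMAO barely retains on C18.

1. Make a 10 mM stock in water, checking whether your bottle is the dihydrate.
2. Infuse about 1 µM in positive electrospray. Optimize m/z 76 to 58, with 76 to 59 as qualifier and 85 to 66 for d9. Check mass calibration this far below your peptide range.
3. Try a 2.1 × 100 mm silica or amide column at 0.4 mL/min, running 90 to 50% acetonitrile over three minutes with 10 mM ammonium formate and 0.1% formic acid. Re-equilibrate for at least ten column volumes.
4. Precipitate 20 µL plasma with 180 µL acetonitrile containing 1 µM d9, spin, and inject 1 to 2 µL. Keep samples mostly organic, because water is now the strong solvent.
5. Calibrate from 0.1 to 100 µM in a surrogate matrix such as albumin in PBS, since normal plasma contains a few micromolar. Go higher for renal patients.
6. Check parallelism, spike recovery, precision, carryover and stability in pooled plasma, and matrix effects in six donors.

If the top of the curve flattens, dilute further. If m/z 76 is unexpectedly weak on column, especially with an unheated probe, scan for a possible acetonitrile adduct at 117 taking the signal, and try more drying gas or a lower LC flow. A pentafluorophenyl column is an alternative if HILIC proves troublesome. Ask for fasting samples with no seafood for a day or two, since fish can swamp real differences.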